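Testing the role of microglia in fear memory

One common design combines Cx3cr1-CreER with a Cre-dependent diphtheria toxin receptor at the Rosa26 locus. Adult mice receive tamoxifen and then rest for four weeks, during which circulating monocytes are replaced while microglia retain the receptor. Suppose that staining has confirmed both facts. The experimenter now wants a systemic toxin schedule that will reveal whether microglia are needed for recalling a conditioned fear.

Most people would first increase the dose until microglia were gone, then confirm that blood and spleen looked normal. Those tissues cannot speak for macrophages elsewhere. Lung interstitial macrophages express Cx3cr1 and turn over slowly, so they may keep the receptor through the rest period. Switching to Tmem119 offers no guarantee, because they express that gene in adulthood too.

Begin instead with body-wide expression data for the driver. Stain candidate tissues, including lung, for the receptor after the four-week rest. Next, test vehicle and doses extending at least tenfold below the expected brain dose, with treated receptor-negative controls. Collect brain and candidate organs together on days 1, 3 and 7 and at recall. Obtain absolute counts, separating interstitial from alveolar macrophages.

Low doses and early samples matter because peripheral cells can vanish before microglia respond, then return within a week. In the constitutive Tmem119/Cx3cr1 cross, the lung responds at about a tenth of the brain dose, possibly because of the blood-brain barrier. That ratio may not transfer, so measure it in the inducible line.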